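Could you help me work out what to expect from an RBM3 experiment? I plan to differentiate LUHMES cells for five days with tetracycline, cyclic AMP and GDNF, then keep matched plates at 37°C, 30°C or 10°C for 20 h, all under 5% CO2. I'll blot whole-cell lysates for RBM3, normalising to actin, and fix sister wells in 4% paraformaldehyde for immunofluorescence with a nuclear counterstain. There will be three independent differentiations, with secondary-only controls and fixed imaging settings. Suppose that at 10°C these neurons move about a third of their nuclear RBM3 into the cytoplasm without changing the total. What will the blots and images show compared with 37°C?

Your two readouts measure different things. Whole-cell lysate pools nucleus and cytoplasm, so movement between them is invisible on the blot, provided your lysis extracts nuclei properly. Imaging preserves location.

I did consider whether 20 hours at 10°C could kill the neurons, letting RBM3 leak from damaged nuclei. To mimic a shift of one third, that would have to affect a substantial share of the cells, and you would see condensed nuclei, detachment and probably loss of total protein. Cold can cause neurite beading, but most cell bodies should remain intact over this period, particularly without rewarming. Your counterstain lets you exclude dying cells. Rewarming could also permit nuclear re-import, but that needs time at a warmer temperature, so adding cold fixative promptly makes it negligible.

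At 10°C, expect an RBM3-to-actin ratio essentially equal to that at 37°C. The images should show nuclear signal at roughly two thirds of control, more cytoplasmic staining and a clearly lower nuclear-to-cytoplasmic ratio. Nuclei will probably remain the brightest compartment, and the cytoplasmic gain may look modest if it spreads into neurites. For illustration, an 80:20 nuclear-to-cytoplasmic split would become about 53:47.

At 30°C, expect the usual mild-hypothermia induction, with a stronger band and brighter, mainly nuclear staining. Set your fixed exposure on those wells to avoid saturation.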